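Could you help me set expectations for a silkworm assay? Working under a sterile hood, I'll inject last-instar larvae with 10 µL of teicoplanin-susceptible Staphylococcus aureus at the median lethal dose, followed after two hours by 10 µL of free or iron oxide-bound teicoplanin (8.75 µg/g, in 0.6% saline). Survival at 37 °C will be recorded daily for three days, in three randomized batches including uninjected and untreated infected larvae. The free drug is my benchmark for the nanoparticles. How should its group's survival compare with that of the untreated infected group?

From the larva's side, the first event is a puncture and 10 µL of extra fluid. Clotting and melanisation begin sealing the wound within minutes, well before the second injection. A last-instar larva of a gram or more holds roughly a few hundred microlitres of haemolymph, so each injection adds only a few percent of nearly isotonic fluid. Handling would have to kill a sizeable fraction to obscure rescue, and with a fine needle and no gut puncture it should kill very few. Giving untreated infected larvae a second injection of saline, and including a twice-injected saline group, would account for it.

The larva also spends three days at 37 °C, well above its usual rearing temperature. This is stressful and favours the bacteria, but both groups share it, and your uninjected larvae will reveal any appreciable heat mortality. Your median lethal dose does need to have been measured at this temperature, since one measured in cooler larvae would be much more severe here.

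The bacteria, meanwhile, have two hours to adjust, evade haemocytes and divide perhaps a few times. They should still be growing and building cell wall when teicoplanin arrives, with the infection not yet overwhelming. Your dose corresponds to roughly 9 µg/mL if spread through the whole body, and initially more in haemolymph, against a typical MIC of about 0.5–2 µg/mL. Binding and clearance will reduce that margin, but teicoplanin is stable, and suppressing growth gives the haemocytes time to clear the infection.

Expect the free-drug group to survive clearly better, at roughly 80–100% by day three and close to the uninjected larvae. About half the untreated infected larvae should be dead at the time point used to define your median lethal dose, with further losses likely if that was 24 hours. Free teicoplanin should make a sound benchmark for the nanoparticles.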